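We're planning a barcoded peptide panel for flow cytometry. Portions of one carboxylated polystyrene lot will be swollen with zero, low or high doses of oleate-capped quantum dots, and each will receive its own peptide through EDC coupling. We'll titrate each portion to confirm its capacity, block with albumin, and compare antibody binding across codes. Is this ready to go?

Best answer: Your confirmation step detects a broader class of things than you can use. Whenever unusable members give the same signal, the useful share looks bigger than it is. Immunologists face this possibility with qPCR, which can make a transgene seem widely expressed, perhaps by counting noncoding RNA from the opposite strand.

Here the extra signal apparently comes from oleate groups accessible only to protons. Meanwhile the dots concentrate at the surface, probably covering carboxyls. Your bright codes could pass titration, carry less peptide, and make good epitopes look weak.

Loading can remove about two-thirds of couplable sites while increasing titrated acid, so neither titration nor your zero-dot code can vouch for the others. First assay 5 mg of every code in replicate. Couple N-APPA, a disulfide reporter, using EDC/sulfo-NHS, wash, cleave for 45 minutes in 4 mM TCEP, and read the supernatant at 343 nm. Include no-EDC controls, then optimize peptide input for each code beneath its measured ceiling.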